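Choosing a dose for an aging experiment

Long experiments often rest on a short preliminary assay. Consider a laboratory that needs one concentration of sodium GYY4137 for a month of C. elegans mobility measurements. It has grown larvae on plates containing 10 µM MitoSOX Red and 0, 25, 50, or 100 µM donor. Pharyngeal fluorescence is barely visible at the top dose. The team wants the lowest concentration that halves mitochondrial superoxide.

Most people would fit a dose-response curve and read off the halfway point. Here, that curve may describe loss of the probe. At 100 µM, GYY4137 can quench MitoSOX on the plate, leaving animals nearly dark regardless of their superoxide. Lower doses cannot be assumed safe. The dose should be chosen from new measurements in which treatment and staining are separate.

Support for this interference is thin and qualitative, so first examine it without worms. At every dose, prepare seeded plates with donor alone and donor plus dye, alongside vehicle alone and vehicle plus dye. Reproduce the original mixing order and incubation, then compare color and fluorescence. Repeat in buffer with xanthine and xanthine oxidase, since the probe is dim until oxidized. Compute (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A shortfall from one that exceeds replicate variation marks co-exposure as unreliable. The ratio is not a correction factor for the old images.

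Then rebuild the curve, piloting the following procedure because it has not been validated.

1. Raise synchronized L1 larvae to young adulthood at 20°C at each dose, without dye.
2. Make identical donor-free staining plates with 10 µM MitoSOX, calculated over the whole plate volume.
3. Wash the animals three times in M9. Stain in darkness for the minimum time that gives a clear vehicle signal, since effects may fade after withdrawal.
4. Move them to seeded plates lacking both reagents for one hour.
5. Image with unchanged settings and quantify terminal pharyngeal bulbs from raw files.

Controls exposed to donor briefly before washing should stain normally, though this cannot rule out interference from internalized donor. Check membrane potential too, as depolarization lowers dye uptake. Commit to a dose only when an independent mitochondrial redox sensor supports the decrease. It may turn out that no dose halves the signal.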